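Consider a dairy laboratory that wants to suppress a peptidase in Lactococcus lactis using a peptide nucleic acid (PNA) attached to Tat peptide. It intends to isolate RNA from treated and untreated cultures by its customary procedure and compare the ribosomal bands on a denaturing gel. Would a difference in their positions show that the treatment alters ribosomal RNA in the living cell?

Start from how a lane is made: cells are treated, RNA is extracted, and the product migrates according to its length and whatever remains bound to it. Band position can therefore depend on treatment, on extraction, or on the two together.

The joint effect occurs in Salmonella. After Tat-PNA treatment, hot formamide gives shifted 23S and 16S bands, while lysozyme followed by RLT buffer gives normal ones. Untreated cells extract well with formamide. Whether Lactococcus behaves likewise is unsettled.

It follows that untreated cells cannot validate the prep, because they lack one of the two factors. A single extraction cannot establish drug action either, because the other factor never varies. Separating them takes two treatments crossed with two extractions, or four lanes.

Split both cultures. Extract one half of each as usual. Give the other half lysozyme, 3.5 volumes of RLT, ethanol to 60%, and miRNeasy column cleanup. Run all four on one denaturing gel. Keep the customary procedure if the rRNA bands align, and adopt lysozyme and RLT if only the customary procedure shifts them.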